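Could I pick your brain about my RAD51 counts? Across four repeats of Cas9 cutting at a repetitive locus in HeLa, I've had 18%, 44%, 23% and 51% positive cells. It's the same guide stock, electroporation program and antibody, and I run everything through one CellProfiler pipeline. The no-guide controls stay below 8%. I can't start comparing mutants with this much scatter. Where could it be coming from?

My best bet is the state of the cells at electroporation. RAD51 foci form in S/G2, and differences in confluence or recovery change how many cells are there when you fix. Split 24 hours beforehand, harvest at 60 to 70% confluence, and keep passage range, replating density and fixation time constant. Then score only Cyclin A-positive cells.

Next is delivery, which can vary on the same program and wouldn't show in your no-guide controls. Standardise cell number, volume and time in electroporation buffer, and use single-use Cas9 and guide aliquots. A γH2AX co-stain will show what fraction were cut.

Third is staining or imaging. One pipeline can still miss real foci on a dim day while the negatives stay low. Keep exposures fixed and include an irradiated or etoposide-treated reference coverslip in each batch.

Start with your existing images. Count about 100 cells blind from the 18% and 51% runs and check the CellProfiler overlays. If the gap disappears by eye, fix the thresholding. If it holds, compare integrated DAPI histograms. More G1 cells in the low runs points to culture, while similar profiles point to delivery.

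If scatter persists among cut S/G2 cells, run wild type alongside the mutants every time, with duplicate electroporations, and analyse with day as a blocking factor. Consistent differences can emerge despite a moving baseline.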